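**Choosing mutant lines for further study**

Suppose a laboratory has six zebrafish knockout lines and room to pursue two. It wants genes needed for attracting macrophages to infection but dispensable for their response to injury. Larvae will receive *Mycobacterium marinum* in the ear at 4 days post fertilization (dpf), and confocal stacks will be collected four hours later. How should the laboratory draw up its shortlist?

Most people would first outline the otic vesicle, count the macrophages inside, and choose the lines with the lowest numbers. At 4 dpf, however, macrophages gather around the vesicle during the first five hours. A line with an empty ear may have recruited plenty of cells, so this ranking could select the wrong genes.

1. Locate the response before drawing any boundary. Take stacks of the ear and neighbouring tissue in infected and mock-injected wild types. Filming from one to five hours after injection works. The rest of the screen depends on this step.

2. If many recruited cells lie outside, try counting the interior and a surrounding band separately, then adding them. This measure has not been validated. Make the band cover the area where infected larvae exceed mocks, and fix it before comparing lines.

3. Compare every line with its own mocks, which allows for resident cells and those drawn by the needle wound. Check that the shortlist survives other band widths.

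4. Alternatively, inject at 3 dpf and count inside the vesicle four hours later, which works for revealing recruitment defects. Entry is better at that age, although the evidence is qualitative and the size and cause of the difference are unknown.

5. For each candidate, compare overall macrophage numbers with wild types and test an unrelated attractant such as leukotriene B4. Normal results only argue against a cell shortage or a general inability to migrate.

6. Amputate the tail fins of uninfected mutants and wild types at 3 dpf, and count recruited macrophages after four hours. Injury assays can disagree, so a normal response to copper sulphate cannot replace this test.

Shortlist the lines whose recruitment defect holds up and whose other responses are normal, and describe their specificity only in terms of the stimuli tested.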